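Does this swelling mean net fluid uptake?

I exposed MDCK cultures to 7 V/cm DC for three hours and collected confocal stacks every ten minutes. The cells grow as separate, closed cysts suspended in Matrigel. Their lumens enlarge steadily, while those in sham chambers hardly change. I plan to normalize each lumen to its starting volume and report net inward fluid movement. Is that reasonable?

Yes, that analysis fits your experiment. Volume can give the wrong transport direction when a dome is joined to a monolayer, because the field sets the sheet migrating and probably opens the rim. In that arrangement you would stall migration before interpreting volume. Your cysts sit separately in gel, with no surrounding sheet or attached rim, so you have no reason to add a migration inhibitor.

Segment the lumen itself at each time point, so that cell swelling is not counted as luminal fluid. Divide by that cyst's prestimulation volume, then compare field and sham curves at matching times. Summarize by independent culture, since cysts sharing a chamber are not independent replicates. Inspect any abrupt drop for rupture and report those events separately. Bursting becomes common near 10 V/cm, so there is little reason to raise your field.

Enlargement beyond sham supports net inward fluid movement. To test whether ion transport drives it, see whether ouabain, bumetanide or a CFTR inhibitor reduces the swelling, with a matching sham for each drug.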